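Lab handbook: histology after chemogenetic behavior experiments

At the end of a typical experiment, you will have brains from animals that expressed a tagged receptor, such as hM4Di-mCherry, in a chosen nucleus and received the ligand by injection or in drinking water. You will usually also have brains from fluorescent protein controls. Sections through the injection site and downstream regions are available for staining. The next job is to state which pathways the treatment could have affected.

1. **Map the projections with an unfused reporter.** The receptor's tag shows where receptor collects, and some axons may hold too little to see even with antibody amplification. A systemic ligand can still reduce their output through the cell body. Mapping from the tag can therefore exaggerate specificity. Use reporter-only controls with comparable serotype, promoter, titer, volume, coordinates and expression time, or co-express a distinguishable cell-filling reporter.

2. **Compare the labeled cell bodies.** Different starting populations produce different maps regardless of the construct. Look for spread into neighboring nuclei, such as the substantia nigra after a ventral tegmental injection.

3. **Stain and image matched target sections identically.** This keeps processing differences from resembling anatomical ones. Treat any wider reporter territory as potentially affected, without claiming that inhibition there is proven. Matching maps support preferential targeting. Repeat the check for each construct, because the evidence for mismatch is qualitative and supplies no correction factor. Trafficking is the probable cause, but expression and injection variability may contribute.

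4. **Restrict expression before assigning behavior to one projection.** In a Cre line, place a retrograde Cre-dependent Flp vector in the target and a Flp-dependent receptor vector at the somata, then repeat the behavioral test. This selects neurons by destination, although their collaterals remain exposed.

5. **Measure release before declaring a region spared.** Compare transmitter release with and without ligand, since staining does not measure function.

6. **Match the wording to the evidence.** With fusion staining alone, say where receptor was detected and that inhibition may have extended to other projections. Avoid "projects predominantly to," which assumes that the unseen axons are few.

The concern is smaller when your reporter is translated as a separate protein, because it travels independently of the receptor. If you infuse ligand locally at terminals, use the receptor staining, because it shows where the drug can act.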